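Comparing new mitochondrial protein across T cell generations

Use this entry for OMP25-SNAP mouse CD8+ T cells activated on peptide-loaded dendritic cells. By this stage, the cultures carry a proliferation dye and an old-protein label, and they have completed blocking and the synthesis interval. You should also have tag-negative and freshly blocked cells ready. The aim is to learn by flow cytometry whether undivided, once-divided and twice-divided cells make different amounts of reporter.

1. Prepare the cytometer, then stain all tubes with 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C. Setting up first prevents a wait later.
2. Wash two or three times in cold buffer (five minutes, 4°C), because chilling slows mitophagy.
3. **Skip the usual warm rest and acquire from ice right away.** Autophagy removes signal unevenly within an hour, so rested cells with rapid turnover pass for poor producers, even within one tube.
4. Confirm that samples are clearly brighter than both controls, since these washes are not optimized and may leave free dye. Otherwise, wash again or cut the dye.
5. Directly after labeling, put companion tubes at 37°C with vehicle or 20 nM bafilomycin A, and read at 30, 60 and 120 minutes. Dimming that the drug lessens reveals clearance, though protection may be incomplete.
6. For each generation and old-label gate, compute S(t) = sample median − time-matched tag-negative median. Use S(0) to estimate synthesis and S(t)/S(0) for retention, so that later loss is counted separately.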